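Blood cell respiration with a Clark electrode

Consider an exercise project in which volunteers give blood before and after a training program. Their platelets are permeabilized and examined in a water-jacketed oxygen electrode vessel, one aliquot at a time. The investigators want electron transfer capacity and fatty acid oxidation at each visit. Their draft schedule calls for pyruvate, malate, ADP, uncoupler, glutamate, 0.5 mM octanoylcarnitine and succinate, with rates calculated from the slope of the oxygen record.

Most investigators would take the slope after the last substrate as the maximum. Yet in permeabilized human platelets, this dose of octanoylcarnitine can slow uncoupled respiration on NADH-linked substrates, whichever instrument records it. Later slopes may then understate capacity, so each endpoint needs its own aliquot.

First, determine electron transfer capacity (E) with octanoylcarnitine left out. Supply pyruvate, malate, glutamate, succinate and ADP, record the ADP-stimulated rate (P), and titrate uncoupler to the steepest slope. Titrate again after any further substrate, particularly glycerophosphate.

Second, give a matched, coupled aliquot ADP and 0.1 mM malate. Record the rate, then add octanoylcarnitine followed by cytochrome c. Fatty acid oxidation is the rate after cytochrome c minus the low-malate rate. This early addition is usable in blood cells. The remaining substrates and uncoupler may follow, but that rate counts as maximal only if it matches an otherwise identical run lacking octanoylcarnitine.

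Third, bring both aliquots to an uncoupled state with succinate, glycerophosphate and rotenone, before ending with antimycin A. Unequal rates in the shared state may signal too little uncoupler. Equal rates cannot exclude NADH pathway inhibition, since rotenone blocks that route. Also calculate (E − P)/E, which is roughly 0.2 in platelets but varies widely. An E clearly below P suggests inhibition, drift or incorrect uncoupler dosing.

Evidence for the inhibition is thin, and its size and mechanism are unsettled. Estimate it in a pilot by injecting octanoylcarnitine during steady uncoupled respiration. Calculate 1 − (rate after/rate before) from slopes near the injection, subtracting antimycin-resistant consumption from both, and compare with vehicle. A decline alone does not establish defective fatty acid oxidation.

When a sample permits just one run, follow the primary endpoint. Read capacity before any octanoylcarnitine, accepting that a late addition cannot measure fatty acid oxidation capacity. To obtain both, first validate early addition in a few paired runs.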